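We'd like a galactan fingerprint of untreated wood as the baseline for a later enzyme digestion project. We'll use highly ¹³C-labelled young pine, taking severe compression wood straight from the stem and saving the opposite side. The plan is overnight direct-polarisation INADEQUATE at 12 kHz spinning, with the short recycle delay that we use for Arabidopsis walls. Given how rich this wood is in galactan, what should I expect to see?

Your expectation rests on abundance, while your experiment responds largely to dynamics. Settings that pick out a polymer in a soft, watery matrix can lose it in a tighter one, because hindered, irregularly arranged chains give broad signals that are hard to follow.

Here the soft matrix is the Arabidopsis wall. Compression wood can have less than half the water of normal wood while still fresh, and its galactan is relatively immobile and disordered. Expect mainly broad backbone C3 and C4 peaks, with some terminal C4 and C5. With most of the fingerprint missing beforehand, you could hardly tell which signals an enzyme had removed.

For the baseline, record cross-polarisation proton-driven spin diffusion spectra of both sides, mixing for 30 ms. Pull out the galactose C4 slices, at 78.5 ppm for the backbone and 69.5 ppm for the termini. Subtract opposite wood from compression wood, starting from equal cellulose intensity at 89 ppm, and keep the peaks that are insensitive to rescaling. That should give broad but complete residue patterns. Measure how much the enzyme releases separately, by sugar analysis.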